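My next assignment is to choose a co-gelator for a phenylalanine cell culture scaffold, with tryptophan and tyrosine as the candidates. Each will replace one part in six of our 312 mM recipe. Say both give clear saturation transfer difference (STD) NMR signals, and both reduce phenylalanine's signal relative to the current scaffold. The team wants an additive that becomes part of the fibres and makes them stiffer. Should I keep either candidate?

Rejecting both as competitors could throw away just what we want. An amino acid can join the network while phenylalanine STD falls, and the fall turns up in stiffer, softer and unchanged gels.

The comparison I really need is with plain phenylalanine at 260 mM, the amount in each mixture. I'll compare initial STD build-up slopes and quantify dissolved phenylalanine using a coaxial standard. A slope within about 10% of that control means I treat the fall as dilution or noise. A smaller slope with more gelator in solution flags possible softening. A smaller slope without it argues against net displacement.

Next I'll look for rigid additive in the wet gels by carbon-13 cross-polarisation magic angle spinning. I want broad additive peaks, together with additive STD similar to phenylalanine's. Tyrosine dissolves incompletely and leaves crystals, so I'll check for extra powder diffraction reflections even if its peaks are broad.

An incorporated additive can leave stiffness unchanged. I'll therefore run rheology on all the gels and choose the candidate that combines incorporation with a higher storage modulus.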